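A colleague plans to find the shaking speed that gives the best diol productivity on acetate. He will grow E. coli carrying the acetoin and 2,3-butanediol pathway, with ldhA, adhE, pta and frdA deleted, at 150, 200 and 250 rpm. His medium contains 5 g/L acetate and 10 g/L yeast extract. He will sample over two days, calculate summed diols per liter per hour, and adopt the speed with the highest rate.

He should replace the medium before comparing speeds, using a defined one with 5 g/L acetate, vitamins and 0.88 g/L aspartate at inoculation only. Under aerobic conditions, this strain gets nearly all its diols from yeast extract. His present design would therefore mostly show how shaking affects production from the extract, however healthy the cultures looked. Controls alone would expose this, but would leave him ranking net rates close to zero.

The full aspartate dose matters. The strain will not grow at this acetate concentration without amino acids, and half the dose is largely ineffective.

He also needs acetate-free flasks at every speed. Background makes up a little under a third of the titer in the defined medium, and he cannot assume that it stays constant as aeration changes. Net titers of around 0.25 g/L make replication worthwhile.

For each speed, he should subtract the diols formed without acetate from those formed with it and divide by the elapsed time. He should then adopt the speed with the highest net productivity.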